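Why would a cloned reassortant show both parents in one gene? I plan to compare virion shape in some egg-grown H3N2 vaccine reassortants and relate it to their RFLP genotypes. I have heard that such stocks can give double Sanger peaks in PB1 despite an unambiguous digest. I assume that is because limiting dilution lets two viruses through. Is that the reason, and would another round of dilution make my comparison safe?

It does happen occasionally, in PB1 of both H3N2 and H1N1 stocks, but nobody has established why. Your explanation is possible, and so are contamination and having tested different passages. More dilution would also leave a commoner problem untouched: nearly all these reassortants differ from their parents in amino acid sequence, probably through selection in eggs.

Sequence all eight segments from the passage you image, together with the actual parents. Look at the chromatograms at each position that distinguishes the parents. If several positions in a segment show both bases, extract RNA again and repeat with a no-template control. Should the double peaks remain, plaque purification is the first thing to try, followed by genotyping and imaging several subclones.

Those subclones will all inherit their founder's substitutions, so bring in reassortants from separate crosses. Sequence them as well, because different crosses often end up with the same changes. Attribute shape to a segment only when it tracks that segment through the verified clones and no shared substitution explains it equally well.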